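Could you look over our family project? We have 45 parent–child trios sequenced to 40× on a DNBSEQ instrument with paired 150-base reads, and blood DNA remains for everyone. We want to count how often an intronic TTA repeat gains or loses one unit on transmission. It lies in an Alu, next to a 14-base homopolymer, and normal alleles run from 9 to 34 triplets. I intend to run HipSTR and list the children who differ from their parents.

Your longest allele and its homopolymer occupy 116 bases, leaving little of a read for anchoring, and that little is Alu sequence. Expected spanning reads per allele are about (C/2) × (R − L − 2F)/R, for depth C, read length R, tract length L and required flank F. With 10-base flanks, your shortest allele gets about twelve reads and your longest about two, before mapping losses.

At such a locus, HipSTR and ExpansionHunter can disagree with long-read amplicons in most carriers of longer normal alleles, and errors could pass for mutations. The evidence is narrow, but your instrument faces the same arithmetic. Retesting only surprising trios is unsafe because a missed allele can look like a clean homozygote. Plan deep long-read amplicon sequencing for all 135 people.

1. Use the genomes to phase nearby SNPs and identify the transmitted haplotypes.
2. Amplify each blood DNA by long-range PCR, with primers in unique sequence beyond the Alu. Record product sizes on a gel.
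3. Purify and sequence the products, aiming for about 3,000 nanopore reads through the repeat per person. The minimum is not established.
4. Use one basecalling model throughout. Switching models may shift counts by more than the single unit you seek, whatever the depth.
5. Genotype with a long-read caller such as TRGT, keeping repeat boundaries fixed.
6. Inspect individual reads for apparent mutations and conflicts with the gel or haplotype. PCR can stutter and favor shorter alleles. Two short alleles in a child who inherited a long-allele haplotype suggest dropout, although rare recombinants occur.
7. Size a subset covering your length range by capillary fragment analysis before treating counts as exact.

If you later want to substitute a short-read method, compare it with validated amplicon counts in a few dozen people enriched for longer alleles. Score exact agreement for both alleles, missed alleles and signed error by length.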